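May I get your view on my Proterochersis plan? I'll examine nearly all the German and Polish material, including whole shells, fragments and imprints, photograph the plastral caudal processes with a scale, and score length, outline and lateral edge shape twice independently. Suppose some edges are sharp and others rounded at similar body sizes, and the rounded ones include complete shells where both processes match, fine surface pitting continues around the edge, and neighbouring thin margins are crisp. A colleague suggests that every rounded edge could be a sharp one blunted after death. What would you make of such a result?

Let's start with a sharp process and ask what each step between death and the photograph could do to it. Transport could abrade it, and weathering or dissolution could soften its outline. To turn sharp into rounded, though, either must remove the original surface, erasing the fine pitting or exposing inner bone. We would also expect nearby thin margins to suffer. Here the pitting wraps around the edge and those margins are crisp.

Next come burial and preparation. Compaction tends to flatten, crack or skew bone, and is unlikely to round two processes identically while sparing their neighbours. Tools or acid would again damage the surface, while glue or consolidant thick enough to change the profile would fill the pits. An incomplete imprint or worn fragment could still fool us, but our case rests on complete shells.

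Finally, we photograph and score. Lighting and angle can soften a borderline edge, but they are unlikely to round both processes while leaving adjacent margins sharp, and they cannot create pitting that continues around the bone.

So we should read the rounding in those well-preserved shells as original anatomy, and reject the suggestion that every rounded edge was blunted after death. Some fragments may be worn, but Proterochersis would show real variation in edge shape at similar body sizes. Whether that reflects individual variation, sex or species is a separate question, which we can approach through its association with locality, process length and outline.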